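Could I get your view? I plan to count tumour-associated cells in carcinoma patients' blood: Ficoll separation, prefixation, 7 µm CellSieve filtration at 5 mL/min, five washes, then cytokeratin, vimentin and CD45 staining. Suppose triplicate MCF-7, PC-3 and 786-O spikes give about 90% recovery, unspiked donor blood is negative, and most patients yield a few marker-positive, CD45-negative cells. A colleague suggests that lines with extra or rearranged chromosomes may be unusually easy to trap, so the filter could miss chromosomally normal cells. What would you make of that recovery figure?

Your filter responds to size and deformability, particularly of the nucleus, so chromosomes matter only through those properties. Rearrangements alone should do little. Extra chromosomes can enlarge a cell, but halving its volume reduces its diameter by only about a fifth. A cultured cell of roughly 17 µm would still be around 13 µm, and stiffened by prefixation, when it met a 7 µm pore. Most carcinomas are also aneuploid, so chromosomally normal tumour cells are unlikely to be your main target.

The broader concern is that patients' tumour cells can be smaller or more weakly stained than cultured ones, whatever their karyotype. Capture would fall appreciably for cells approaching leucocyte size, and your spikes don't test that range. Finding cells in patients doesn't reveal how many you missed.

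I would accept 90% as good analytical recovery for these three lines, covering the whole workflow provided you spiked before Ficoll. Report it that way, recognising that recovery in patients may be lower. The chromosome argument gives you no reason to change the method. Record the diameters of the patient cells you catch, and add a smaller-celled spike if they crowd towards the retention limit.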